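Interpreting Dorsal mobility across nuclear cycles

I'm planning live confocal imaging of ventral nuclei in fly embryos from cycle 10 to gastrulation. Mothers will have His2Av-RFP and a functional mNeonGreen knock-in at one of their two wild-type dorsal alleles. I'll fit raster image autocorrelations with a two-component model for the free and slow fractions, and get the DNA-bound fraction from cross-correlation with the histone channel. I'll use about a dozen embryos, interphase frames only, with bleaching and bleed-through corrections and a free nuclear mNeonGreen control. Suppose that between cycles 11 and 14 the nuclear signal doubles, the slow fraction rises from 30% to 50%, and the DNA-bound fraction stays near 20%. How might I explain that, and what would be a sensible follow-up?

It helps to convert your fractions to amounts. If nuclear Dorsal goes from 100 to 200 units, and the DNA-bound pool sits within the slow one, free protein goes from 70 to 100, DNA-bound from 20 to 40, and the remaining slow pool from 10 to 60. DNA binding therefore keeps pace with concentration, while another slow population grows roughly sixfold, although that subtraction is imprecise.

Untagged Dorsal does compete for sites, but a functional tagged protein samples the same pools, so it remains a fair tracer. To create your trend, the tag would need a binding bias that changes substantially between cycles, which is unlikely. A more relevant limit is that cross-correlation detects Dorsal associated with histone-marked structure, so brief binding or binding in histone-poor regions could appear slow without scoring as bound.

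I would read this as a real, growing pool that is slowed by something other than stable association with bulk chromatin. Transient DNA interactions or clusters, perhaps at Zelda-rich sites as the genome activates, are good candidates. Cactus binding alone is a weaker explanation, because doubling a complex's mass lowers its diffusion coefficient by only about 20%.

As a follow-up, compare ventral and lateral nuclei across cycles at matched Dorsal intensity and interphase timing, to separate concentration from developmental stage. Then measure a tagged DNA-binding mutant that still enters nuclei, bearing in mind that it can dimerise with wild-type Dorsal. Loss of the extra slow pool would implicate DNA contacts, while persistence would favour protein assemblies.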